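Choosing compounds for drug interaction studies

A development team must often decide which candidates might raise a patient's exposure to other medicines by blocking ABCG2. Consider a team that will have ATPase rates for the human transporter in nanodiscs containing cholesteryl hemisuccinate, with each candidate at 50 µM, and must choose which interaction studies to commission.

The choice depends on correct classification, which a reduced nanodisc rate cannot supply alone. Topotecan at 50 µM depresses hydrolysis in discs of brain polar lipid and cholesteryl hemisuccinate, although it is transported and stimulates hydrolysis in liposomes. Labeling such a drug a pure inhibitor overlooks that its own exposure may depend on ABCG2.

Reassay each rate-lowering candidate in liposomes against a drug-free liposome control, and compare its uptake with and without ATP. Absent uptake alone does not exclude transport. Where uptake depends on ATP, include studies that treat the candidate as a substrate.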